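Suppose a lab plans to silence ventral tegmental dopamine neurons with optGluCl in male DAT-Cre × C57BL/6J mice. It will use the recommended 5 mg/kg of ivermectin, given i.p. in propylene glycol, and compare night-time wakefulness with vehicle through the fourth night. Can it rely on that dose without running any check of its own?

The measured change is S + D, where S comes from silencing and D from ivermectin alone. At 10 mg/kg, D adds wakefulness. At 5 mg/kg, D is undetectable over 48 hours, but S appears on days two to four, extending beyond that assurance.

Mice given only the β subunit lack a working channel, so their ivermectin-minus-vehicle change measures D. Subtracting it leaves S, which the group × treatment interaction tests. The lab should keep 5 mg/kg and record identically dosed β-only mice for all four days.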